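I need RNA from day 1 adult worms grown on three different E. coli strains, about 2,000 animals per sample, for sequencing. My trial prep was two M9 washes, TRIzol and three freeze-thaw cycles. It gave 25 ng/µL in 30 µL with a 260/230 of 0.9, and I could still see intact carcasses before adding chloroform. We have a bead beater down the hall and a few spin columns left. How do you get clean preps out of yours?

I'd bead beat in TRIzol, then finish on a column. Intact carcasses suggest incomplete lysis, and the 260/230 is probably guanidine or phenol carryover, exaggerated by dilute RNA.

Wash three or four times in M9 with 0.01% Triton, letting adults settle by gravity so bacteria stay suspended. Keep timing brief and equal across diets. Leave under 100 µL, add 1 mL TRIzol and about 200 µL of 0.5 mm zirconia beads in a screw-cap tube. Beat for four 30-second bursts with a minute on ice between, continuing until the carcasses are broken up.

Add 200 µL chloroform, shake and spin at 12,000 g for 15 minutes at 4°C. Take 400 µL of aqueous phase, mix with an equal volume of 70% ethanol and load. Treat with DNase on the column, add an extra final wash, spin dry and elute in 30 µL. Expect several micrograms, and aim for a 260/230 above 1.8 and RIN above 8.

Three replicates per diet need nine columns. If you're short, precipitate every sample with isopropanol and glycogen instead, wash twice in 75% ethanol and DNase treat afterwards, since mixing methods adds batch effects. Worms keep in TRIzol at -80°C, so collect everything first, test one spare sample and extract the rest together.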